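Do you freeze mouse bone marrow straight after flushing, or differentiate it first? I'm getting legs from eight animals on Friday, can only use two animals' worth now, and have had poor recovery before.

Freeze it straight after flushing. Marrow progenitors generally recover better than mature macrophages, and they expand afterwards. I'd plate two animals' worth on Friday and freeze the other six that day.

1. Keep the legs on ice, flush with cold medium, pass through a 70 µm strainer and spin at 300 g for five minutes. Skip red cell lysis, which adds stress.
2. Resuspend in cold 90% FBS with 10% DMSO at 10 to 20 million nucleated cells per 1 ml vial, usually about three vials per mouse.
3. Move promptly to minus 80°C in a controlled cooling container, then to liquid nitrogen by Monday.
4. Thaw quickly at 37°C, dilute gradually with 10 ml of warm medium and spin out the DMSO.
5. Split each vial between two or three untreated 10 cm Petri dishes with 25 ng/ml M-CSF or 20% L929 supernatant. Top up on day three and use around day seven.

Poor recovery often comes from cells waiting in DMSO, long storage at minus 80°C, or an early medium change that discards the floating progenitors. Thaw a test vial next week, and if fresh marrow also grows poorly, replace the M-CSF.

Freezing day six macrophages is useful if you need cells within two days of thawing, but allow for greater losses.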